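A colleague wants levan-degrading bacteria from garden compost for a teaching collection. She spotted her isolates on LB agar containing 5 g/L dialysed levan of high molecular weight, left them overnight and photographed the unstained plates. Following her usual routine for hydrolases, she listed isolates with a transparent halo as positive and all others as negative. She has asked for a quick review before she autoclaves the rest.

She should keep the plates and read them again for halos cloudier than the background. Endo-levanase can turn this agar turbid, and clearing probably requires further digestion, so her negatives may include good degraders. Either change makes an isolate a candidate.

Little is known about how secreting isolates or exo-acting enzymes look, so thin-layer chromatography should settle her scoring rule. She should take plugs from beneath the growth, each zone, its border, distant agar and an uninoculated plate. After melting them at 100°C, she should spot 0.5 µL on silica beside levan, fructose, sucrose, 1-kestose and nystose. The plate is run twice in 90:65:15 chloroform, methanol and water in a fume hood, dipped in water-saturated butanol with 3% urea and 1 M phosphoric acid, and heated at 120°C for 10 minutes.

Uncut levan remains at the origin. An oligosaccharide ladder found only near the isolate supports endo-cleavage. Fructose alone suggests exo-cleavage, but long endo-digestion also yields fructose, so doubtful isolates need a liquid time course.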